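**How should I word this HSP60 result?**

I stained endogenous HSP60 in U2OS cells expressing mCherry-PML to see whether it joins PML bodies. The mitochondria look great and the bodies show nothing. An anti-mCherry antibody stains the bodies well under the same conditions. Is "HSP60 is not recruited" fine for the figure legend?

**Best answer:** Write "undetermined" for now. Anti-mCherry gets in, but HSP60's epitopes could be concealed there, however good your mitochondria look.

Coexpress GFP-HSP60 without its mitochondrial leader, keeping the epitopes, and repeat your exact HSP60 stain in far-red. Check that diffuse fusion stains. Then find green PML bodies and compare their background-corrected brightness with nearby nucleoplasm in both channels. If the antibody rises with GFP, your original images support "no detectable enrichment". If only GFP rises, your stain is blind there. If no bodies turn green, you still cannot tell.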